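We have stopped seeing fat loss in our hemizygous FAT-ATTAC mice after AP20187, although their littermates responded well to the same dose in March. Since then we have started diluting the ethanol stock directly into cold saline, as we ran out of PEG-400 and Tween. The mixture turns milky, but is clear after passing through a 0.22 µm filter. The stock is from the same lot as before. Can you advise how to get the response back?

You are almost certainly filtering out the drug. AP20187 is poorly soluble in water, so it precipitates when the ethanol stock meets cold saline without PEG-400 and Tween. The milkiness is that precipitate, and the clear filtrate probably contains only a small fraction of the intended dose.

Borrow or reorder both ingredients and return to your March recipe. The standard vehicle is 4% ethanol, 10% PEG-400 and about 2% Tween-80 in water. For 1 mL, bring the required stock to 40 µL with ethanol, mix thoroughly with 100 µL of PEG-400, then add 860 µL of 2% Tween-80. Work at room temperature and keep that order, so the drug never meets water alone. Filter the PEG and Tween solutions beforehand, combine aseptically and inject within about 30 minutes. The mixture should be clear without further filtering, so remake it if it clouds.

Don't inject the milky suspension or raise the dose to compensate, as delivery would be unpredictable. If supplies will take a few days, pausing is better than introducing another vehicle midway through a metabolic study.

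To confirm the fix, give three or four mice the proper formulation at your March dose and schedule, alongside vehicle controls. Measure serum adiponectin before dosing and again within the first week, since it falls sharply as adipocytes are lost. Fat pads should be clearly smaller by one to two weeks. Body weight alone is a poor guide.

If the response is still weak, check the stock next. Even the same lot can suffer from evaporation or water uptake with repeated opening, so look for crystals and try a fresh aliquot. After that, reconfirm genotypes and make sure doses reflect current weights, as these littermates are now older.

Treat the mice given filtered material as having received an unknown low dose. They would suit the confirmation test, but shouldn't serve as untreated controls or be pooled with the March animals.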